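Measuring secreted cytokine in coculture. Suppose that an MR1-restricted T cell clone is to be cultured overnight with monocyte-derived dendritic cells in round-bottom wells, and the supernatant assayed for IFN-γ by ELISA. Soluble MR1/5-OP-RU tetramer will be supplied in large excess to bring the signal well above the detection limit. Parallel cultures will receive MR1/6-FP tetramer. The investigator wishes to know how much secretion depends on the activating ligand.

A quick subtraction could mistake activation for background. Abundant 6-FP tetramer evokes IFN-γ in dendritic cell cultures, whereas the plate-bound form does not. Knowledge of this effect is still qualitative and confined to one clone, so each coculture needs its own check. Dilute both tetramers in parallel from the highest intended concentration, and compare the supernatants with those of cocultures given no reagent. Dose reduction is a reasonable first response to an elevated control, though not an established cure. Select a common concentration at which 5-OP-RU yields measurable cytokine and 6-FP adds none.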